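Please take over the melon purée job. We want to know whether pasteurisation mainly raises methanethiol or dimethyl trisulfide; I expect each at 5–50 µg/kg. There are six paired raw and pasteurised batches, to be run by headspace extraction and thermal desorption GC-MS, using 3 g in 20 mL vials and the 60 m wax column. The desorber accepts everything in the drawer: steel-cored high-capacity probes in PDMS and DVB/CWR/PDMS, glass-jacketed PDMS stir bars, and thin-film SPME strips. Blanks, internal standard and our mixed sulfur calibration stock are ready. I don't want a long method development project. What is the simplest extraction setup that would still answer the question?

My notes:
The comparison only works if methanethiol in the purée reaches the detector as methanethiol, and the trisulfide peak represents trisulfide that was already there. My first instinct is the DVB/CWR/PDMS probe, since carbon retains very volatile compounds. But melon esters and ethanol compete for those sites, and pasteurisation changes that background, so recovery could differ within a pair. Plain PDMS absorbs by partitioning and largely avoids this.

Conversion worries me more. Methanethiol oxidises readily on hot metal and active carbon, giving dimethyl disulfide and potentially trisulfide, especially with hydrogen sulfide around. Both probes take steel into the desorber, so a real rise in thiol could appear partly as a rise in trisulfide. Labs report mixed results on this effect, so I treat it as a possible risk. Blanks would look clean, and the mixed stock would disguise it because it already contains the product. Carbon-loaded strips raise a similar doubt. The stir bars expose only glass and PDMS.

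Would a bar collect enough, though? At 5 µg/kg, 3 g contains 15 ng. If PDMS takes up around one percent of the thiol, I have roughly 150 pg, which is plausible with selected ion monitoring, splitless transfer and a properly cold trap. Trisulfide will extract far better, so I must compare concentration increases from each compound's own calibration in purée. The wax column retains methanethiol weakly, but 60 m with ions 47 and 48 should distinguish it from the air and acetaldehyde nearby. I see no reason to change columns.

I'll suspend glass-jacketed PDMS bars in the headspace using glass holders, extract for an hour at 30 °C with internal standard, and desorb promptly at about 200 °C, running each pair together. Before using the batches, I'll run purée spiked with methanethiol alone at 5 and 50 µg/kg beside unspiked purée, to see whether the low level is measurable and whether any trisulfide appears. I'm fairly confident this is the simplest trustworthy setup, with thiol sensitivity at the bottom of the range the main remaining risk.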